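Genetic rescue is meant to return a mutant to health. In fruit flies, however, a point mutation assigned to one protein can deplete a second made from the same transcript, possibly by altering the RNA's stability or translation. Restoring only the first leaves impaired flies, and using them as the healthy standard can conceal defects in others.

Antibody mapping has a similar difficulty. To identify antibodies aimed at a gap in the sugar coat of an HIV surface protein, immunologists fill the gap by mutation. One such change also blocks antibodies to an adjacent site, which are then wrongly counted as recognising the gap.

The mechanisms differ, but each alteration has two consequences and is interpreted as having one. The following case can be worked with that in mind.

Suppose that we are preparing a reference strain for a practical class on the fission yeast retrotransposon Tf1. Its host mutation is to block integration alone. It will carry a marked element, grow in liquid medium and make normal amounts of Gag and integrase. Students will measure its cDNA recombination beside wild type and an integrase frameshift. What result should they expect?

Like the fly mutation and the filled gap, the frameshift does more than its label suggests, since it removes the protein along with the reaction. The reference strain keeps the protein. Predicting equal scores would repeat the error of the partly rescued flies, making an impaired standard the definition of normal.

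It is a particular fact about Tf1 that integrase promotes recombination without catalysing integration. Students should therefore expect about 67% of wild type from the reference strain and about 45% from the frameshift. A strain that merely equals the frameshift has two-thirds of the expected signal and cannot be presented as integration-specific. Supply several active-site mutants, verified to make normal amounts of inactive integrase. Have the class count recombinants per viable cell and judge the strain against those mutants' mean, with a cutoff near 0.60 if the mean is 0.67.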